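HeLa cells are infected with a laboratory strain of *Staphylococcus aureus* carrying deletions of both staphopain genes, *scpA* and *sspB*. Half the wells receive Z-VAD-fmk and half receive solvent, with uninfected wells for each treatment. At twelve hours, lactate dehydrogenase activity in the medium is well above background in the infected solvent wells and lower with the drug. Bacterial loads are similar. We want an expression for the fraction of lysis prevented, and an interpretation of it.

Each ruptured cell releases roughly the same amount of enzyme. Within the assay's linear range, a reading is therefore R = B + kN, where B is the matched uninfected background, N is the number of cells lysed by infection, and k is the signal per cell.

Subtracting B leaves kN. Dividing the drug value by the solvent value cancels k, giving the fraction of lysis prevented:

P = 1 − (R_drug − B_drug) / (R_solvent − B_solvent).

P reflects every target through which the drug lowers N. With wild-type *S. aureus*, those could include staphopain A, which promotes apoptosis-like epithelial death and is inhibited by Z-VAD-fmk. Matching bacterial loads would not reveal that effect. This strain, however, makes neither staphopain, so their inhibition contributes nothing to P. Lysis is also high enough by twelve hours to give a sound denominator.

The usual reading therefore applies. Calculate P for each independent experiment and report it as support for caspase involvement, with the ordinary reservation that the drug also affects host cathepsins and calpains.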